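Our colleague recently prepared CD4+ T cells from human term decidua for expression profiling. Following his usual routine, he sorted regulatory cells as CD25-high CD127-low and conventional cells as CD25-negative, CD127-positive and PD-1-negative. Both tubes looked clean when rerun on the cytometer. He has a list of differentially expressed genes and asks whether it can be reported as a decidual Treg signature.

The list is not ready, because both gates may have shaped it. A clean rerun says nothing about the cells that went to waste. Among those would be any CD127-expressing Tregs, which do occur in decidua. His comparator also favours resting cells in a tissue dominated by effectors, so ordinary activation genes may appear regulatory. The PD-1-high FOXP3-negative cells he excluded probably belong with conventional cells, although that reading rests on expression data.

He should repeat the sort with CD25 plotted against CD26. The Treg fraction should be CD25-high CD26-low, and the conventional fraction should span low to intermediate CD25, with a gap between them. Neither should be restricted by CD127, PD-1 or TIGIT. His CD25/CD127 gates remain appropriate for blood.

Not every laboratory finds the same benefit, and the size of the loss is uncertain. He should therefore overlay FOXP3/Helios double-positive cells from fixed aliquots on the old and new Treg gates. Across several donors, he should ask both what share of gated cells are double-positive and what share of all double-positive CD4+ cells each gate captures.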